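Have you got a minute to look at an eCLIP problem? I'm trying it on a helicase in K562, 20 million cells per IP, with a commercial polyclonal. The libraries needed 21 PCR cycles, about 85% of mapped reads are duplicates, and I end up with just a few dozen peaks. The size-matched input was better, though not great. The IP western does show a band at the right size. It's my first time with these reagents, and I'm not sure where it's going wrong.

Your library is probably starting from too few RNA molecules. I'd suspect poor IP yield or weak crosslinking first, since helicases often bind transiently. The mediocre input also suggests ligation or cleanup losses, or overdigestion.

Run RBFOX2 with a validated antibody alongside. If that fails too, use fresh ligase, ATP and adapters, avoid overdrying beads, and check that the lamp delivers 400 mJ/cm² at 254 nm.

If it works, blot your input and unbound fractions, because an IP band can represent very little capture. Poor depletion calls for another antibody. Otherwise, visualise the RNA with a biotinylated adapter across an RNase I titration, including a no-UV control, and choose the dose giving a smear extending about 75 kDa above the protein.

If signal stays weak, pool IPs or tag the helicase. Deeper sequencing won't help.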